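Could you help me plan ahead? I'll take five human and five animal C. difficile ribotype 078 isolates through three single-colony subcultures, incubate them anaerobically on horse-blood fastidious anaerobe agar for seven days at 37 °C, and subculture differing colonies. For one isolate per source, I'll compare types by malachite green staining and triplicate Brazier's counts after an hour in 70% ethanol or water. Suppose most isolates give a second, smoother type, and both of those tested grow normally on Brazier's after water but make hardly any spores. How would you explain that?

My first question is whether the smoother colonies really descend from the original isolates, since a contaminant or a second strain could also look different and sporulate poorly. But a passenger would have to survive three single-colony purifications in most of ten separate isolates, and fresh contamination would have to keep supplying a similar organism that grows normally on cycloserine and cefoxitin in Brazier's. Both seem much less likely than variation within the isolates.

Next I wonder whether low counts after ethanol could reflect spores that fail to germinate. Counts alone couldn't separate those explanations, but a germination defect would leave plenty of green spores on the smear. If both readouts are nearly empty, while the water control grows normally, I have viable cells that make very few spores.

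So why would they keep appearing? Seven days on a plate gives a large, crowded, nutrient-limited population. Cells that commit to sporulation stop dividing, whereas a mutant that fails to commit can keep growing on remaining or released nutrients. Many different mutations can disable the pathway, so this could happen independently in several isolates.

I would read the smoother type as a spontaneous, sporulation-deficient variant of ribotype 078, probably selected during prolonged incubation and arising in isolates from either host source. A defect in spo0A or its regulation is a good candidate, because that pathway also influences colony form, although these assays don't identify the gene and show the defect only for the two tested. I'd freeze both types, restreak to check stability, and sequence the pairs to find the change.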